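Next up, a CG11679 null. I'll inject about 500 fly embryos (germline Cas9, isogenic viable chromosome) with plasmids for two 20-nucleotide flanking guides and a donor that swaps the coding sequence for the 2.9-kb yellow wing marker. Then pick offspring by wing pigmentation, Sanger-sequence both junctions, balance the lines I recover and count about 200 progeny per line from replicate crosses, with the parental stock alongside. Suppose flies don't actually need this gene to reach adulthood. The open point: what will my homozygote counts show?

The chromosome being counted starts out viable, so pre-existing lethals are unlikely. In the injected germline, Cas9 could also cut elsewhere, and a linked lethal could then travel with the marker. That requires an off-target cut, damaging repair and an essential target on the same chromosome. With well-chosen guides this should be uncommon, particularly across independent founders, while unlinked damage segregates away.

At repair, the donor could integrate incorrectly and still darken the wings. Sequencing both junctions from outside the homology arms removes most such events, and a retained gene copy would not itself create false lethality. Balancing then preserves the edited chromosome. In the final cross, the class normally lost is the balancer homozygote, which changes the denominator.

Null adults should therefore appear at about Mendelian frequency. For an autosomal balanced intercross, that is one third, or roughly 67 of 200, with sampling variation of about 13 either way. For an X-linked locus, null males appear first, and crossing them to balanced females gives about half homozygous daughters. An isolated lethal line would suggest a passenger mutation, but the expected result is viability across lines.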